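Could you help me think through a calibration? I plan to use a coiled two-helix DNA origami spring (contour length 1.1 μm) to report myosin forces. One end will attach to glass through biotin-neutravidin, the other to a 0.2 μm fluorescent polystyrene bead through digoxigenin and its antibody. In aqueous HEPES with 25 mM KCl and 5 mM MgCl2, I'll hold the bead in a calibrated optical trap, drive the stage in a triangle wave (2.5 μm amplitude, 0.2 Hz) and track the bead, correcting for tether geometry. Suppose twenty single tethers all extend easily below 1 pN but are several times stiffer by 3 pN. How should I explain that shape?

The stage is moving throughout, so the first thing to weigh is whether the stiffening reflects pulling speed. Your ramp runs at 1–2 μm/s, depending on how amplitude is defined. Even at that full speed, Stokes drag on a 0.2 μm bead is only about 0.002–0.004 pN. Allowing severalfold more for the nearby glass and the tether still leaves it far below 1 pN. The coil should also relax in roughly milliseconds to tens of milliseconds, against a 2.5 second sweep, and 3 pN is well below the 10–15 pN needed to unzip DNA, so slow structural rearrangement is unlikely.

You can therefore explain the shape as the spring's equilibrium nonlinear elasticity. Small forces open the coil and straighten its thermal bends, giving plenty of extension. As that slack runs out and the bundle approaches its contour length, each further nanometre costs more force. Fit the whole curve with a worm-like chain or empirical function, and use that fit to convert myosin-driven extension into force in the same buffer.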